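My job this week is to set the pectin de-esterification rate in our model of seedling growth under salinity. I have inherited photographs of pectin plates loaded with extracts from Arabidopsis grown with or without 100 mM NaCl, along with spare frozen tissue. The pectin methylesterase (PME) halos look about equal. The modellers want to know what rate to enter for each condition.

Most people would enter one rate for both. But salt appears to stimulate existing PME, and these plates tested every extract under the same ionic conditions, so I could be deleting a real response. I will re-extract with 500 mM KCl, omitting NaCl, and compare each extract on gels with and without 100 mM added NaCl. I will also probe both groups' wall pectin with 2F4 to check for de-esterification in the plants. Neither measurement gives a true rate inside the wall, so any increase will enter the model as a provisional range.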